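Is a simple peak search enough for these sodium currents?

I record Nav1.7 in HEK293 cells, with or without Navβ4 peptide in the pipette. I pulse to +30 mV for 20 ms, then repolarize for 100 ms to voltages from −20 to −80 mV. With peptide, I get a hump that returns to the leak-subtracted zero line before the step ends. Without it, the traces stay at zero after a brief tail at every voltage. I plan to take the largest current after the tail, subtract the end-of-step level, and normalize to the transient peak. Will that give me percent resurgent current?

Best answer: Delayed inward current during repolarization can have more than one source. Relief of open-channel block gives a resurgent hump that decays, while channels with substantial overlap between activation and availability can also reopen and carry lasting current. Whether a simple search works depends on whether that lasting component is present.

It matters in Nav1.9 with A-type FHFs. There, resurgence peaks at about 2 ms, and another current, probably window current, grows over tens of milliseconds with or without FHF. A search across the step can land on the wrong component, and subtracting the endpoint undercounts the right one, so the early peak has to be measured by itself.

Your peptide-free traces stay at zero after the tail, and your peptide traces return to zero. You therefore have no such component, and your plan is sound.

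1. Apply the same leak subtraction to both groups.
2. Use the peptide-free cells to see when the tail has ended, and begin the search there in every cell.
3. Find the largest inward current from that point to the end of the step, using identical filtering throughout.
4. Subtract the mean of the last few milliseconds. In your records, this will remove at most a small residual offset.
5. Calculate 100 × that amplitude / the same cell's peak transient current, taken from its current–voltage series.
6. Repeat at each repolarization voltage, and plot the group averages against voltage.
7. Process the peptide-free cells identically. A peak search returns a small value even from noise, so they show you the floor of the measurement.

There is no reason to borrow a narrow early window from Nav1.9 work. Resurgent kinetics vary with isoform and voltage, and a cutoff chosen for another channel could miss your true peak. State your search interval and normalization in the methods, and go ahead.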